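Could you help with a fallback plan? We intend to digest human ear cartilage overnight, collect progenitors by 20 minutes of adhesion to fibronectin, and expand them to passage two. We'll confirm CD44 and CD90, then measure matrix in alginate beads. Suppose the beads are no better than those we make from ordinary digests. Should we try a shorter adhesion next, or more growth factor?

Both options assume that catching cells by something progenitors do gives you progenitors. When ordinary cells share the ability, they can swamp the rare ones, and the catch behaves much like the starting mixture.

Fibronectin binding is such a shared ability. If it is common in your digest, you would be tuning the medium for progenitors that you had never enriched, and might wrongly decide that ear progenitors make poor cartilage.

For ear this is only a suspicion. In human nasal septum, however, about half of fresh cells can attach in 20 minutes, against roughly 10% from joints. Once cultured, they resemble unattached and unsorted cells in stem cell markers and growth, and have shown no matrix advantage over unsorted cells. Other labs' results are mixed, so find out what your own selection does.

Count the pooled supernatant and washes, subtract from the input, and confirm attachment under the microscope. Keep attached, unattached and unsorted cells from several donors, staining before culture as well as afterwards. At the same passage, compare matrix, collagens I and II, and differentiation towards bone, fat and cartilage, since septal results conflict on collagen and on what unattached cells can become. If selection adds nothing, use unsorted cells for your beads. If you need progenitors themselves, clone at low density and test for sustained proliferation.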